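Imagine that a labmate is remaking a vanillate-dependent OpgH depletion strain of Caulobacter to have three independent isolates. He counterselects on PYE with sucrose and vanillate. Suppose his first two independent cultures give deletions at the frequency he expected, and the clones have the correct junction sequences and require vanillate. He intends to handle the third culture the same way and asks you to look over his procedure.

Building on PYE is the standard Caulobacter approach, and its weakness with opgH is that depletion strains can fail to be recovered there even when they are obtainable on M2G minimal medium. The reason is unknown. The problem is easy to overlook because finished strains grow well in PYE with inducer, so good growth alone would not justify his choice.

He has better evidence than growth, however. This very construction is giving verified clones on PYE at the expected frequency. The junction sequences show that they are real deletions, and their need for vanillate shows that they rely on the inducible copy. There is no shortfall in recovery for another medium to repair, and switching would only add plate preparation and slower growth.

He should keep vanillate in the outgrowth and the plates, since depletion is lethal, and apply the same genotype and dependence checks to the last isolate. All three can then be grown in liquid PYE with vanillate. He should finish the third on PYE as planned.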